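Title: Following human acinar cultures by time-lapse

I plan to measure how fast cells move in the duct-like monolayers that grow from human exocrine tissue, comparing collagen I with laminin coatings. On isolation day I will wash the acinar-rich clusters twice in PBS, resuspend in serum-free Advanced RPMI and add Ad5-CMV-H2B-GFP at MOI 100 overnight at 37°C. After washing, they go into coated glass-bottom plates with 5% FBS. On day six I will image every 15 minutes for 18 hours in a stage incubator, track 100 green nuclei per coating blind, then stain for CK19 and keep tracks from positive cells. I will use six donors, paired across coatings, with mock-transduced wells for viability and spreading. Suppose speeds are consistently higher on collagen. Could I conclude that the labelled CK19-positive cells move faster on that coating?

Let's start with what the clusters experience overnight. Acinar cells release digestive enzymes, and serum-free medium lacks serum's protease inhibitors, so we might worry about damage to the cells or virus. However, the washes remove much of the free enzyme, and the proteases are secreted mainly as inactive precursors. PBS can loosen calcium-dependent junctions, but brief washes should leave little trace six days later. Both steps also precede the split between coatings.

Adenovirus deserves a closer look because it enters using αv integrins, which also support adhesion, and it can provoke stress responses. Entry is long finished by imaging, though, and attachment to collagen and laminin relies mainly on other integrins. The mock wells should reveal substantial lasting harm to viability or spreading. The vector does not integrate, but H2B-GFP is stable and these cultures divide modestly, so enough signal should remain. Uneven labelling within clusters would matter more if we were making claims about unlabelled cells.

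Next, serum supplies adhesive proteins, and the cells deposit their own matrix, so neither surface stays pure. The coatings may also produce different spreading or differentiation. Those are ways a coating could change speed, and they leave the comparison intact because we are not claiming a particular receptor mechanism. Excitation light can stress cells, but one exposure every 15 minutes is a light load at ordinary settings, and that interval should resolve slow epithelial movement.

Finally, CK19 cannot distinguish converted acinar cells from pre-existing duct cells, but the proposed wording makes no claim about origin. Fixation and staining come after tracking, so they cannot alter the recorded movement, and the last frame lets us match tracks to stained cells.

I am fairly confident that none of these risks overturns the reading, so we can go ahead as planned. With consistent differences across the paired donors, we can conclude that labelled CK19-positive cells move faster in the collagen-coated wells than in the laminin-coated wells on day six under these conditions.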